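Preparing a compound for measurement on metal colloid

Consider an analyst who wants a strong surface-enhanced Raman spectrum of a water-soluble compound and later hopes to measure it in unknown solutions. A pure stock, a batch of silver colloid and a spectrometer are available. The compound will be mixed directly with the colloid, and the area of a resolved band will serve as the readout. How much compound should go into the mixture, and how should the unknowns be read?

Scan the concentration before choosing a dose, because adding plenty can lose signal. Berberine on hydroxylamine-reduced silver, without an aggregating agent, peaks near 1 µM and is weaker at 10–100 µM. A series of 0.1, 0.5, 1, 5, 10 and 100 µM reveals that peak. For any compound, cover a broad range with one colloid batch and equal times after mixing. Choose by the measured band area, since a monolayer calculation can miss the best dose.

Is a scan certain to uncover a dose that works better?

No. The peak is not established for other compounds, with added salt or in real sample matrices, and some work on this same colloid reportedly shows none. Scanning tells you how your own system behaves over the range tested.

Where a peak exists, one intensity can mean two concentrations. Therefore dilute each unknown in small steps, adding every dilution to fresh colloid in the same proportion. A single large step may pass over the maximum. Calibrate in that range if signal falls steadily from the first step. Otherwise, map the curve before reporting a value.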